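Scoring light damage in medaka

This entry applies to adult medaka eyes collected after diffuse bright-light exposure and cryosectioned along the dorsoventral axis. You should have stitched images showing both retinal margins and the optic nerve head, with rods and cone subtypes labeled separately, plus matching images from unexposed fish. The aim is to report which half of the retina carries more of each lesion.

The optic nerve need not mark the retina's middle. In zebrafish, its ventral position can make mostly ventral rod damage read as dorsal, so check its position in medaka.

1. Trace the arc from ventral to dorsal margin and call half its length M, because this guarantees equal halves.
2. Locate each subtype's ventral border a and dorsal border b along the trace, judged against controls, because subtypes can differ.
3. Calculate ventral extent as max(0, min(b, M) − a) and dorsal extent as max(0, b − max(a, M)), so central damage is assigned correctly.
4. Report percentages of M, so differently sized eyes are comparable.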